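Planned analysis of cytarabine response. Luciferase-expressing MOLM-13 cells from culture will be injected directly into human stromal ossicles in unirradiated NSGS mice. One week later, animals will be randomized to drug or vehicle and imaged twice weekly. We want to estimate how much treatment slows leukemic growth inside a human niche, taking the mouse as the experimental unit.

Local injection in this strain is risky with unsorted, weakly growing patient AML, whose accompanying T cells may expand despite OKT3 and attack the host. MOLM-13 is a cultured line containing no human T cells, so neither antibody nor a different route is needed. Engraftment speed differs between laboratories, and we will verify take on the baseline scan. Intra-ossicle injection therefore stands, and the primary analysis will compare slopes of log photon flux between arms, using a mixed model with a random intercept and slope for each mouse.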